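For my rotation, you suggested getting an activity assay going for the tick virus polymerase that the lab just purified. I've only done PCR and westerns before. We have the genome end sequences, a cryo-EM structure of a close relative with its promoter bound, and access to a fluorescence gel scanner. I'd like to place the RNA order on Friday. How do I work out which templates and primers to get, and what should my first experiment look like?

Start with extension of a fluorescent primer, copying the RNA design from the relative's structure paper with your virus's sequences. I'm assuming a segmented negative-strand virus, whose polymerase usually needs both genome ends.

Align your ends with the structure's RNAs, preserving the 5′ hook and the region where the strands pair. Order these HPLC-purified:

- Get the first 18 to 20 bases of the 5′ end and the last 20 to 25 of the 3′ end, from the same segment. The latter is your template.
- Get a 5′ Cy5 primer of about 10 to 12 bases, complementary to the template's 3′ tip, plus a version mimicking a snatched primer, with only its last few bases pairing. End that one opposite the template base in the structure's +1 (incoming nucleotide) site. If that's unclear, order both two-base and three-base overlaps. Where a polymerase holds its template rigidly, pairing past +1 can block extension, probably because the NTP matching that base outcompetes the primer. Yours may be more tolerant.
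- Add the expected Cy5 full-length product as a marker.

Check orientation carefully, because databases often list the positive strand.

For 10 µL reactions, try 50 mM HEPES pH 7.5, 100 mM NaCl, 5 mM MgCl2 and 1 mM DTT. Preincubate 0.5 µM polymerase with 0.5 µM of each promoter strand for 15 minutes on ice, then add 0.1 µM primer and 0.5 mM each NTP. After an hour at 30 °C, heat in formamide/EDTA and run a 20% urea gel. Work RNase-free and avoid xylene cyanol and bromophenol blue, which show in the Cy5 channel.

Include no-enzyme, no-NTP and no-template lanes. If the sequence allows extension without the NTP matching +1, run that mix too, and shorten the overlap if its product vanishes with all four. If nothing extends, try adding 1 mM MnCl2, watching for primer cleavage by the polymerase's endonuclease.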